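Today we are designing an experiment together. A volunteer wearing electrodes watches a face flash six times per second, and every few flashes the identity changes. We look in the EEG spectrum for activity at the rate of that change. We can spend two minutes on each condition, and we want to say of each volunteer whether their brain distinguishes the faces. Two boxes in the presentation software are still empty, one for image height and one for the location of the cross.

Many of you will suggest a tiny face, reasoning that if everything sits near the fovea, the cross can go anywhere. Unfortunately, you lose much of the signal, and differences between positions do not clearly go away. At 3°, most people will pass at some positions and fail at others. Only around one in seven will pass at all of five.

So type at least 6.7° in the first box. Detection flattens out there, approaching nine tests in ten, and about two thirds of young adults should pass everywhere.

For the second box, ideally run each eye, the nose, the mouth and a point just below the nasion, at the top of the nose. That last point is a sensible choice when you can run only one, though the evidence favoring it is slim. If someone fails there, move the cross and record again before judging them.

And please don't defend a tiny face by showing me a handsome 6 Hz peak. That peak tells us the visual system followed the flashing, which it does even when the identity response is undetectable.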